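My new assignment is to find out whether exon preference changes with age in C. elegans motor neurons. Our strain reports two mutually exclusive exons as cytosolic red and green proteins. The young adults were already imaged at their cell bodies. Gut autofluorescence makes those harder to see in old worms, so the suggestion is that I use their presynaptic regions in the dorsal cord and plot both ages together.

Changing location could manufacture an age effect. In fly neurons, soluble reporters can exaggerate the leading exon at terminals. That rests on one gene, so worms need their own two-sided test.

I will image presynaptic regions at both ages, add somata wherever they are clear, and make a strain with the fluorophores exchanged. Writing each ratio as exon B over exon A, I can calibrate each age and compartment by taking the geometric mean across strains. Any synapse-to-soma shift should keep its direction in both strains if it tracks the exon, and reverse if it tracks color.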